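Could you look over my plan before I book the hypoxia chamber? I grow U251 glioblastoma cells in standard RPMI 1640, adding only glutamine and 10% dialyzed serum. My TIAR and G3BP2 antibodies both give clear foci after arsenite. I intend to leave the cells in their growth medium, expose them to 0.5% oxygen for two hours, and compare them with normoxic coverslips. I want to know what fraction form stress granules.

Granule counts arise when stress stalls translation initiation and the released messenger RNAs gather with proteins such as TIAR and G3BP2. Under acute hypoxia, sodium pyruvate can prevent granules from forming, so cells in Neurobasal, DMEM/F12 or many DMEM formulations need a medium change beforehand. Standard RPMI 1640 contains no pyruvate, and your supplements add essentially none. Keep your cells in their growth medium, as you planned.

Remove half the medium from both sets of wells just before starting. Flush the chamber for ten minutes with your gas mixture, preferably including 5% CO2 to protect pH. Incubate for two hours in total, reflushing halfway. Have fixative ready when you open the lid, since granules disappear within 15–30 minutes in air.

Score cytoplasmic foci carrying both markers in about ten fields and at least 100 cells per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell. If the normoxic coverslips stay negative, you can read an increase as the response to hypoxia.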